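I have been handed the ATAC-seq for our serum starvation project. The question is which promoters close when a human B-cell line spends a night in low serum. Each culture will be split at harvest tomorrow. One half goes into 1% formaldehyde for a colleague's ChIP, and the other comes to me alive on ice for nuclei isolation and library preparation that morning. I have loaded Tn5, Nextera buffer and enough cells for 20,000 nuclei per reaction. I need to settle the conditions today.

Most people would reach for the standard 30 minutes at 37 °C, so I should check whether anything here argues against it. That setting becomes a poor choice for promoter work when the nuclei have been crosslinked with formaldehyde. For such material, 55 °C improves transcription start site (TSS) enrichment by roughly half, although it brings more mitochondrial reads and slightly less enhancer coverage.

The formaldehyde in this project only touches the ChIP half. My half stays native all the way to the Tn5 reaction, and native nuclei lose TSS enrichment at 55 °C. The standard setting is therefore the right one for our question.

I will tagment 20,000 nuclei per sample in Nextera buffer at 37 °C for 30 minutes, treating starved and fed cultures identically. With no crosslinks to reverse, I can move directly to purification and PCR. After sequencing I will make the routine checks of TSS enrichment, mitochondrial fraction and nuclear reads in pooled peaks, and then compare promoter counts between the groups.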